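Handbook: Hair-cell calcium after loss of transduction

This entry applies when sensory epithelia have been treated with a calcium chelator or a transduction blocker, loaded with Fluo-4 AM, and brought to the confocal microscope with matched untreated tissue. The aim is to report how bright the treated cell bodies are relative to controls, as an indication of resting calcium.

Measure the lower half of the soma. This choice matters most, because the upper soma contains dye that stays bright after transduction stops, apparently trapped in mitochondria and endocytic vesicles. Loading for 15 minutes at room temperature reduces this signal without removing it.

1. Acquire stacks through entire cells, checking exposure for bundles and somata separately. Settings that show bundles can saturate cell bodies.
2. Reslice along the long axis and plot bundle-to-base intensity for several control and treated cells. This reveals how far the apical puncta reach.
3. Place a box from halfway down the soma to just inside the basal pole. Lower its top edge if puncta intrude, using one rule for all groups. If a fraction f of control signal is trapped, a true ratio r reads as f + (1 − f)r. With half trapped, 0.5 therefore becomes 0.75.
4. Score bundles separately, since they provide a useful comparison with the soma.
5. Exclude extremely bright, extruding cells and cells with splayed bundles. Judge damage by shape, because successful treatment also dims bundles.
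6. Use integrated density for equal-sized boxes and mean intensity otherwise, so that area does not bias the result. Divide by the matched control mean.
7. If bundles dim but somata barely change, inspect the boxes for puncta before reporting stable calcium.

Expect tip-link breakage to roughly halve basal fluorescence, with considerable scatter among cells. The base probably responds because closing transduction channels hyperpolarizes the cell and shuts basolateral voltage-gated calcium channels.

That expectation comes from chick cochlea and describes uncalibrated fluorescence. Trapping itself is an inference, so repeat the profiles whenever the species, dye or loading changes. Voltage clamp or endolymph-like calcium may alter the response, and pipette-loaded or genetically encoded indicators may not need the restriction.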